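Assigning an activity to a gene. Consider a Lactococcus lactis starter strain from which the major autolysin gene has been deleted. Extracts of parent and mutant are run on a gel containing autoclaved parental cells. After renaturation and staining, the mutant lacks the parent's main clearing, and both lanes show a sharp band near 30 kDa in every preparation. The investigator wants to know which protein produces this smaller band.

First decide whether the substrate can report the activity of interest. A weak hydrolase sometimes leaves no mark on normal walls, probably because a densely cross-linked network stays in place after a few cuts. Blank lanes from a mutant that still separates its cells would therefore justify making substrate from a less cross-linked derivative of the same strain. Here, however, the enzyme already clears parental cells reproducibly. The existing gel is adequate, and identification can proceed as usual.

Run the mutant extract on an ordinary gel alongside the zymogram, excise the region matching the band, and submit it for mass spectrometry. List every plausible hydrolase, since several may migrate together and the most abundant need not be responsible. Delete each candidate and repeat the zymogram on parental cells. The band should disappear with the correct deletion and return on complementation.

Finally, purify the protein and confirm that it digests the strain's walls in solution. Include both native and stripped walls, as enzymes differ in their response to the removal of wall polymers.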